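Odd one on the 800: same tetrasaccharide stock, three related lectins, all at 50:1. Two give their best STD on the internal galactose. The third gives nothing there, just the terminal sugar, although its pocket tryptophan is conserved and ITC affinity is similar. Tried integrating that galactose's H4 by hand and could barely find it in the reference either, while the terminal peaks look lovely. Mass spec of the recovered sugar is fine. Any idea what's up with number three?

Most likely the galactose does bind, but its signals are exchange broadened, which is why H4 is missing from the reference too. Stacking on tryptophan can cause a large bound shift, and a different off-rate or ring geometry could broaden it severely with lectin three, despite a similar Kd and the 50-fold excess. The 800 makes that worse.

Compare all three reference spectra with sugar alone under matching conditions, with the spin-lock filter off, then add lactose or another known competitor. Recovery of H4 would confirm broadening from pocket binding. If it's also missing without protein, check overlap and water suppression.

For the repeat, try 150:1 to 200:1, 10 to 15 degrees warmer if the lectin tolerates it, and a 500 or 600. Failing that, map binding by protein HSQC.

Meanwhile, skip lectin three's percentage map, which would falsely suggest a switch to terminal binding, and compare it qualitatively. If the broadening needs protein, report the galactose as probably involved with unmeasurable STD, alongside the terminal contact.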